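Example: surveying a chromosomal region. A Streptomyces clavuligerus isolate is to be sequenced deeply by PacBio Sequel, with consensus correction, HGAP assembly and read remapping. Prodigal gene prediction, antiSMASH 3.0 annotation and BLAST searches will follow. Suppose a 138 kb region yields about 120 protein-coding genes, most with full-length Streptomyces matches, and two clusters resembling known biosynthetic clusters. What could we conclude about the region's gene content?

About 120 genes in 138 kb is one gene per 1.15 kb, which is ordinary for Streptomyces, so the count itself raises no concern.

The step most able to distort it is sequencing, because residual PacBio insertions and deletions can shift reading frames and make Prodigal split genes. GC-rich DNA also contains long spurious open reading frames. To change the overall picture, either problem would have to affect a sizeable share of the predictions, leaving many truncated or unmatched proteins. Deep, corrected coverage and mostly full-length matches argue strongly against that, although an individual broken gene deserves a look at the reads.

A misassembly could also bring unrelated sequence together, particularly around repetitive biosynthetic genes. Your remapping addresses this directly, and even depth with reads spanning the repeats and boundaries would leave little reason for doubt.

You could conclude that the region is a normally gene-dense stretch of Streptomyces DNA, encoding about 120 predicted proteins, most with recognisable homologues, and containing two putative biosynthetic gene clusters. Report each cluster with its closest known relative and the core genes they share, treating the antiSMASH boundaries as approximate. Whether the clusters are expressed, and exactly what they make, would need separate experiments, but the description of gene content stands.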